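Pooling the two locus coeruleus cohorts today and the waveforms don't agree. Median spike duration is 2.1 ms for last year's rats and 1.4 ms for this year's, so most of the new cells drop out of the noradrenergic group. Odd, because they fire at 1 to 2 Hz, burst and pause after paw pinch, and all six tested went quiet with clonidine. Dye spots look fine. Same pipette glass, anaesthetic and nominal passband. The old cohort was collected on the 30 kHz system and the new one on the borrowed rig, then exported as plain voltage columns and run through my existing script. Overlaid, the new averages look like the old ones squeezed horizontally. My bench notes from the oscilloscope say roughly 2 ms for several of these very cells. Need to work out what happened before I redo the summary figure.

My script is probably reading 20 kHz data as 30 kHz. The ratio 1.4/2.1 is exactly two thirds, and plain voltage columns carry no time base. A 2.1 ms spike sampled at 20 kHz spans 42 samples, which the script would call 1.4 ms. That fits the horizontal squeeze and my oscilloscope notes, and the physiology still says these cells are noradrenergic.

Before redoing the figure, I need to:

- Read the sampling rate from a native file on the borrowed rig and look for a hard-coded 30000 in the script. Failing that, I can divide the row count by a known recording duration. One minute at 20 kHz gives 1.2 million rows.
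- Check whether the export downsampled the data if the rig really ran at 30 kHz, by comparing native and exported sample counts.
- Rerun from the voltage traces with the confirmed rate. Multiplying widths by 1.5 isn't enough, because digital filter cutoffs, pinch latencies and analysis windows would also be wrong. Any firing rates from this script would be 1.5 times too high.
- Resample to a common time base before averaging waveforms across cohorts, then reapply the original duration criterion.

From now on I'll store the sampling rate with every export and make the script stop if it's missing.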